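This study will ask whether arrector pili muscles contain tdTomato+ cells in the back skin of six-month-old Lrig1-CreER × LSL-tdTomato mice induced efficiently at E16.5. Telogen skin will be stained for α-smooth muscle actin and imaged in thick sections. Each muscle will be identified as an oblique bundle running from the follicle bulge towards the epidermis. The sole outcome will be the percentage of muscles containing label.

**Approach.** Standard positive or negative scoring will be used. Efficient induction of this line produces adult label in the dermal sheath, reticular dermis and occasional adipocyte layer cells, which matters when an analysis assumes that the trace is confined to one layer. The present outcome makes no such assumption. Each muscle is recognised by its shape and attachment, and the question is simply whether it carries label.

**Sampling.** Fields will be taken at regular intervals along each section. An observer will outline the muscles in the actin channel before viewing tdTomato. Only bundles with a visible follicle attachment will be included, which keeps blood vessels out of the sample.

**Scoring.** A muscle will count as positive when at least one cell within its outline shows tdTomato and actin in the same optical plane. Each muscle will be entered once.

**Reporting.** For each animal, positive muscles will be divided by all muscles scored and multiplied by 100. These percentages and their mean will be reported directly as the study's result.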